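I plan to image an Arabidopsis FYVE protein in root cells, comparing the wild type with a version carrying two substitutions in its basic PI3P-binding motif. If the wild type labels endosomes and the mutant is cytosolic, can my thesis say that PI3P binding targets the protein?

That result would show only that targeting needs an intact domain, because mutations can also break a protein association. In human cells overexpressing MT1-MMP, one half of TKS5's standard double mutation abolishes lipid-strip binding yet barely reduces endosomal recruitment. The other half spares most strip binding but abolishes MT1-MMP association and recruitment.

Whether your plant domain does likewise needs testing. Compare wild type, both singles and the double for lipid binding, partner co-immunoprecipitation and endosomal intensity. If one binds lipid but stays cytosolic, pursue a partner. Until then, write that the lipid contribution is unresolved.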